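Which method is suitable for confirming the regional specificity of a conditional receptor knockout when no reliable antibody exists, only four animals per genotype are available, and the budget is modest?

Use in situ hybridization with a probe confined to the floxed sequence. It shows where the receptor's mRNA is lost at cellular resolution, and four animals per genotype is enough for a clear deletion. Probe placement matters because a truncated transcript can persist and make a knockout look normal.

A digoxigenin-labeled riboprobe is the economical choice, ideally 400 to 900 bases long. Cut 14 to 20 micron cryosections through the target, its neighbors and other likely sites of Cre expression. Mount mutants and Cre-negative floxed littermates on the same slides, develop them identically, and include a sense control. Count positive cells blind in three or four sections per region, treating each animal as one sample.

The color reaction saturates, and stained cells in packed layers may mask negative neighbors. Where Cre has been active, a slightly paler region could therefore have substantial mosaic deletion. If your claim depends on that region being spared, check it cell by cell, ideally by recording receptor currents in additional mutants and controls. Otherwise, report that partial deletion wasn't excluded.

If the transcript is scarce, RNAscope is more sensitive but costs more, while BaseScope suits very short floxed exons. If you only need to compare a few dissectable regions, RT-qPCR on punches with a primer inside the deleted exon is cheap and quantitative, although unaffected cells dilute the loss. Where a selective radioligand and facilities exist, autoradiography shows loss of the protein itself.

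Freeze the brains unfixed and keep alternate sections at minus 80 degrees, so the same animals can supply any of the mRNA or binding assays. A Cre reporter is only supporting evidence, since it may recombine more readily than your allele.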